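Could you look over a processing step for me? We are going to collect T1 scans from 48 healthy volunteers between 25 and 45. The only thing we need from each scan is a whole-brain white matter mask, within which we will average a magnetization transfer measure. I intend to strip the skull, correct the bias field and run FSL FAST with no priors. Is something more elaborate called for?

In healthy adult T1 scans, what FAST gains from priors depends on the tissue. Gray matter agrees better with hand tracing when you average prior-free segmentations by age and keep those priors active through the final classification. White matter shows no clear gain. Starting from standard MNI priors makes both worse than using none.

You need only white matter, and your plan involves no MNI initialization, so building priors would add work without a clear return. Inspect the brain extractions as usual, run FAST without priors, and use its white matter class as your mask.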